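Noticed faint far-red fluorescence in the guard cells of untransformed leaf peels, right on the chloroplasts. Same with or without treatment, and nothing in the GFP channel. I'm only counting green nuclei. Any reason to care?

No, that's normal chlorophyll autofluorescence. Guard cells contain chloroplasts, which emit at roughly 680 to 740 nm when excited by the blue light used for GFP. They have less chlorophyll than mesophyll cells, so a faint signal is what you'd expect.

Your untransformed peels show that it doesn't reach the GFP channel with or without treatment, so it won't affect your count of green nuclei. Keep the same acquisition settings and carry on counting in the GFP channel alone.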